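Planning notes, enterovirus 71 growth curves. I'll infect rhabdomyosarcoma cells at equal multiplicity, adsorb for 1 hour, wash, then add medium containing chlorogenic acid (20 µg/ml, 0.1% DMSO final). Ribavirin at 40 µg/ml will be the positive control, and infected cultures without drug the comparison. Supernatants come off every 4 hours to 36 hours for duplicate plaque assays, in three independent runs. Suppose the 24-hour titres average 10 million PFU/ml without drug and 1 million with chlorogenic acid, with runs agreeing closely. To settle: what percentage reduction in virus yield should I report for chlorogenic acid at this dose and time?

Let's imagine we report a number that proves misleading, even though ribavirin worked and the untreated virus grew well. The arithmetic is just one minus the ratio of titres, so we need something that lowers the treated titre and that neither control would reveal.

Working backwards, we first reach the plaque assay. Chlorogenic acid travels with the supernatant and could suppress plaques on the assay cells. But to count a million PFU/ml we dilute roughly a thousand- to ten-thousand-fold, leaving at most about 20 ng/ml. For that trace to remove nine plaques in ten, the compound would have to be far more potent than its effect in the original culture suggests. We can drop that.

Further back, we reach the medium. The treated wells contain DMSO, and the comparison wells, as written, may not. Could the solvent be harming the cells? To explain our result, it would have to remove 90% of their virus output in a day. DMSO toxicity generally becomes a concern around 1% and above, and 0.1% is ordinarily well tolerated by lines like these. Even a generous 10% solvent effect would give us a baseline of 9 million and a reduction of 89%. Matching the DMSO in the untreated wells is easy, but we shouldn't expect it to move the answer.

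Finally, could the compound itself injure the cells? We have about 56 µM, a moderate dose for this polyphenol, and damage severe enough to cost a full log is unlikely. An uninfected viability measurement would support a later claim of selectivity, but the measured yield doesn't depend on it.

So we calculate (1 − 1 million/10 million) × 100 and report a 90% reduction in infectious virus yield, equivalent to tenfold or 1 log10, with 20 µg/ml chlorogenic acid at 24 hours, relative to untreated infected cultures.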